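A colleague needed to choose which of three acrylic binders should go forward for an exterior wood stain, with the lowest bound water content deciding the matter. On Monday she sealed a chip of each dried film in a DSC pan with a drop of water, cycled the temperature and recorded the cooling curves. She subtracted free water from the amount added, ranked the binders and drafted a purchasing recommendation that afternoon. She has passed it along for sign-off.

Review: Hold the recommendation, because this ranking may reflect how quickly water enters each binder more than how much it holds. Brief contact in a pan, even with cycling, can leave bound water low by roughly a sixth to a half, enough to reorder the candidates. Weigh fresh dry chips of equal thickness, keep them under plenty of deionized water for a week, and only then seal and scan them. Subtract free water from total water, divide by dry mass and rank again. Label any binder still gaining weight as a seven-day result.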